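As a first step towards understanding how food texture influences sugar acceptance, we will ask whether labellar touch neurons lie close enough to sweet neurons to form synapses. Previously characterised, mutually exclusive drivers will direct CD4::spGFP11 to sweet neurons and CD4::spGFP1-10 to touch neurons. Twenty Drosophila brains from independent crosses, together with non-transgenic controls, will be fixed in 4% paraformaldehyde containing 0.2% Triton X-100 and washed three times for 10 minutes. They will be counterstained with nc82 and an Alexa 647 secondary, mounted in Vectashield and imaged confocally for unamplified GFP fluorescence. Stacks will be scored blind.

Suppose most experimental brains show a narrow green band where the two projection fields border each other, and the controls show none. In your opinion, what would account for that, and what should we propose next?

Let's list what separates our experimental brains from the controls. Both get the same fixation, counterstain and imaging, so ordinary autofluorescence should be shared, and Alexa 647 is spectrally far from GFP. But the controls lack both fragments, so any fluorescence from one fragment alone would not cancel.

Could that explain our band? GFP11 is a short peptide with no chromophore. GFP1-10 contains the chromophore-forming residues but is essentially dark without the last strand. Some anti-GFP antibodies recognise it alone, but we are imaging native fluorescence. A glowing fragment would also outline its whole projection field, whereas we see a narrow band just where the fields meet. Both the chemistry and the geometry argue against that explanation, and the mutually exclusive drivers make reconstitution within one cell similarly unlikely.

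The real limit is that CD4 distributes the fragments across the cell membrane, so they can join at close contacts whether or not a synapse is present. That restricts what we can claim about connectivity, but our question was about proximity.

We should therefore read the band as GFP reconstituted between touch and sweet neurons, whose membranes lie within roughly tens of nanometres, close enough to form synapses. Next we'd propose synaptobrevin-based GRASP in both orientations to test for synaptic contact and its direction. We'd then activate touch neurons while imaging sucrose-evoked calcium in sweet terminals, and silence them to see whether texture still affects sugar acceptance.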